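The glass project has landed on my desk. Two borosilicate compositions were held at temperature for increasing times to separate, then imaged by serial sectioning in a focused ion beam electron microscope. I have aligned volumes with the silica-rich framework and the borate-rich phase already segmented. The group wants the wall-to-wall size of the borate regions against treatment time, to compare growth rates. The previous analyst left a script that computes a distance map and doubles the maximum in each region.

What will that script take to be a wall? It will accept any silica-rich voxel, including a globule stranded inside a borate region during coarsening. Even a minute globule at the centre of a round region would halve my answer. If only one glass develops them, I could report a growth difference that doesn't exist. Refining the segmentation wouldn't help, since the globules would already have the right label.

So I'll browse every volume, longest treatments first. If globules appear, I'll test silica connectivity across the full reconstruction, because a framework neck can look isolated in one section. Fully surrounded pieces will become borate in a second mask, and I'll decide on border pieces by eye. I'll record the reassigned fraction and take phase proportions from the first mask.

Both masks then go through the script for both glasses, with results reported as largest inscribed diameters. I have only geometry to vouch for this, so I'll hand-measure regions with and without globules. A growth gap that closes after reassignment gets attributed to the globules.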